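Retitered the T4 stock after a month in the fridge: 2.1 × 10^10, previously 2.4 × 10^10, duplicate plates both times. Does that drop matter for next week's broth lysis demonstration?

No, that won't matter. The difference is about 12%, which is within ordinary pipetting and counting error for duplicate plates, so you may not have lost anything at all. T4 generally keeps well for many months in the fridge. Use 2.1 × 10^10 PFU/mL for your calculations, and don't bother titering again before next week.

For the demonstration, the state of the host matters much more. Grow E. coli B or your usual susceptible strain in LB at 37°C with good shaking, and infect at an OD600 of about 0.2 to 0.3, when it is visibly cloudy and still growing fast. At roughly 2 × 10^8 cells per mL, 10 µL of stock in 10 mL of culture gives an MOI near 0.1. Allow a few hours, and keep an uninfected flask alongside for comparison.

The one thing to plan for is lysis inhibition, since superinfected T4 cultures can stay cloudy for hours, especially when dense. A rehearsal will give you the timing. If clearing stalls, a few drops of chloroform added to a sample in a glass tube, in the fume hood, will quickly lyse the infected cells.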